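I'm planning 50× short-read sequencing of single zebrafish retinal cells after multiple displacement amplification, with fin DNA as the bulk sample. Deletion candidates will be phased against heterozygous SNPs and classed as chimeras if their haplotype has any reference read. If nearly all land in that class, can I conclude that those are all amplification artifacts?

You would be treating failure to look perfect as proof of being false, and noisy true cases fail that way too. People who track beads on rotary proteins meet this when they keep only clean circles, since many of the fuzzy tracks come from motors that really turn.

Your fuzzy track is a real deletion with a mismapped or mis-clipped read that resembles reference. Zero tolerance rejects around 30% of true deletions in similar data, so I suspect that you would be blaming some real mutations on amplification.

One such read doesn't establish a chimera. See whether allowing one rescues known germline heterozygous deletions in your fish. If so, adopt that allowance, keeping the ban on deletion reads from the other haplotype. Then model each cell's candidate rate as a constant plus errors that fade with read support, and demand enough support to put estimated errors below 10%.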